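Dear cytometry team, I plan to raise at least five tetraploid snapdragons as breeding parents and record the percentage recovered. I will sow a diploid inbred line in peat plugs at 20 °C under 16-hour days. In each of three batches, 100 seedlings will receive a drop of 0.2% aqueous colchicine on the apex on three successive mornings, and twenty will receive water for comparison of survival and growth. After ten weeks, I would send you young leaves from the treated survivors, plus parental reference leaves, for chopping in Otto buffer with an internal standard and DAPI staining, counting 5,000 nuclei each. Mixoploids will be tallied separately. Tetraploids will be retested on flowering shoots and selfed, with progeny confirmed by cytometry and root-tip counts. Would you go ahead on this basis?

A doubled genome has to pass from a treated apex into a shoot, and then into pollen and ovules, before it is useful for breeding. The first possible loss is at application, since a drop can roll off or miss cells that are not dividing. Three successive doses give several chances to catch mitosis, and 0.2% is a reasonable concentration. Some seedlings will probably die, but the water controls will show that cost, and five tetraploids from 300 requires a recovery of only about 1.7%.

Doubling may next be confined to one sector or layer of the meristem. Leaves initiated before treatment could misrepresent the shoot, but young leaves at ten weeks should have formed afterwards. Diploid cells could still overtake a branch, or the layer that makes gametes could differ from its neighbours. Tallying mixoploids separately, retesting flowering shoots and checking progeny address these possibilities, with the progeny directly testing what is inherited.

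In the cytometer, diploid nuclei that have replicated their DNA fall at the same position as unreplicated tetraploid nuclei. However, a diploid retains its 2C peak, which a uniform tetraploid lacks, and the parental leaves show the normal pattern. Leaf compounds may alter staining, but a standard chopped with the sample largely shares that effect. DAPI's preference for AT-rich DNA is harmless when comparing plants of one line.

The last loss could come at seed set, because new autotetraploids often segregate chromosomes unevenly. Reduced fertility is plausible, although complete sterility is unlikely, and cultivated inbred snapdragons are generally self-compatible. Root-tip counts should catch aneuploid offspring that cytometry might miss. Since starting numbers and survival are recorded, recovery can be expressed per treated seedling without hiding deaths.

Go ahead as planned. The remaining risk is a low yield of fertile plants, while the risk of accepting a false tetraploid is small. Recovering five seems likely, though not certain, and confidence in parents that pass all these checks would be high.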